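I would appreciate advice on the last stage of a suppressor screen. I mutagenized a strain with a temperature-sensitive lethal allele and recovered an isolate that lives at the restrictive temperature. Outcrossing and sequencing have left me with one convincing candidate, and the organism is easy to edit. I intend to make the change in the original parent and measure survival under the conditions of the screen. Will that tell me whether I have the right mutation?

It will if the edited strain matches the isolate. A negative result would be ambiguous, because the isolate may owe its survival partly to other variants, even after outcrossing. Deprived of them, a true suppressor can improve function without keeping anything alive.

Plan to include gentler temperatures. Test the parent at 0.5°C intervals below the screening temperature to find where a few survive. Settle on that point, the screening temperature and the intervals between before you score the edits. At each, compare the fraction surviving in the parent, the isolate and independent edited lines, with identical timing and a thermometer beside the samples. Report every condition. Half a degree can be enough, but no universal offset is established, so let your parent strain set the range.

Also undo the change in the isolate to test necessity, and make it in wild type to measure its cost. Rescue seen only under gentler heat means partial suppression. Abandon the candidate only if undoing it has no effect and recreating it fails even near the parent's survival limit.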